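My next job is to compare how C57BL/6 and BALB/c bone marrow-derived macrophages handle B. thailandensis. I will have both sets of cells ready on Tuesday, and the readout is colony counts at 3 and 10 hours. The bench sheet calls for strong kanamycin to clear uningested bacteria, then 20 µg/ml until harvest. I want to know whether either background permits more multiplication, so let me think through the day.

The line to change is the 20 µg/ml. That dose does little or nothing to these bacteria in medium alone, but over seven hours in mouse bone marrow-derived macrophages it lowers the number recovered. My counts would reflect the drug as well as the cells, probably because macrophages take it up.

The known false gap is between two Burkholderia species, which multiply similarly until kanamycin is left on. Whether it would distort a comparison between mouse backgrounds isn't established. Still, dosing both alike is no guarantee of affecting both alike, and my question doesn't require the drug to stay.

My steps will be these:

1. I will seed equal numbers of each macrophage type, with separate wells for the two harvests.
2. Beforehand, I will confirm that 500 µg/ml kanamycin eliminates our bacterial stock in our culture medium within two hours.
3. I will infect for one hour at one bacterium per cell.
4. I will apply that kill dose for two hours.
5. I will wash thoroughly and refill with medium containing no antibiotic. This is the step to underline on the sheet.
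6. At 3 hours after infection, I will plate supernatants from the first wells, then lyse the cells and plate for the baseline.
7. At 10 hours, I will repeat this with the remaining wells.
8. For each background, I will divide the 10-hour lysate count by its own baseline.

The supernatants matter because outside growth will be unchecked. In this system they appear to carry very few bacteria through 10 hours, with the first turning up around 8. A longer run may allow more regrowth, so I will stop at 10 as planned.

I am crossing out the low-dose medium and preparing a plain bottle for Tuesday.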